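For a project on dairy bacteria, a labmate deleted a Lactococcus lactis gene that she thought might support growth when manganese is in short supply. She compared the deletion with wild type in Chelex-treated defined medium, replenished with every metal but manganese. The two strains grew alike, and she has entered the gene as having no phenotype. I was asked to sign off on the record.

I would hold off, because her medium contains iron, and even 1 µM can cover up this kind of defect. The precedent is one gene in a different bacterium, so she should test it herself. She needs precultures and assays lacking manganese, iron and zinc, plus wells restoring each at 1 µM and all together. If the deletion lags before the plateau and manganese closes the gap, it remains a candidate even if iron does likewise. She should then confirm specificity with calprotectin, which should cause the defect only when able to bind manganese.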